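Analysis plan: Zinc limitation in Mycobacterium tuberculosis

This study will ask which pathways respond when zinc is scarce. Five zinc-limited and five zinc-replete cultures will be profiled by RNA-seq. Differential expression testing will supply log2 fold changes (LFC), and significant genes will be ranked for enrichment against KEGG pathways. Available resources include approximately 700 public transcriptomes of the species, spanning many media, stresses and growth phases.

Rationale. Significant genes with high transcriptional plasticity (TP), or variability across conditions, show larger fold changes. Ranking on LFC alone would therefore tilt our results toward habitually variable pathways. Regressing out TP shifts hits toward tightly constrained ones, so both analyses are planned.

Reference data. Genes under 150 bp or never expressed will be omitted from the public data before trimmed mean of M-values normalization and RPKM calculation. We will then omit genes unexpressed in more than 1% of samples or within the lowest 1% for Shannon diversity of RPKM, along with samples having more than 5% of genes unexpressed. Standard deviations of log2(RPKM + 1) will be fitted against gene means by LOESS (span 0.7, degree 1). TP will be defined as the residual plus the average fitted value.

Decision rule. Adjustment will proceed if TP and |LFC| have a positive Spearman correlation among genes with adjusted P < 0.05, and those genes are numerous enough for stable fitting. Failing that, only the LFC ranking will be used.

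Scoring. Upregulated and downregulated genes will receive separate LOESS fits of log10|LFC| against log10(TP) (span 0.5, degree 1). Scores will be sign(LFC) × (10^e + 10^m), where e denotes the residual and m the direction's mean fitted value. We specify this because 10^(e+m) would weight enrichment differently. A remaining correlation near zero will serve solely as a computational check, and any persistent trend will prompt us to try another span first.

Reporting. Preranked enrichment will be applied to both metrics over identical genes, with pathways designated gained, lost or consistent at adjusted P < 0.1. On average, roughly a quarter of pooled hits are expected to be gained and almost a fifth lost. Because improved accuracy has not been demonstrated, we will report both sets, regard no lost pathway as refuted, and present gained pathways as hypotheses requiring independent confirmation.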